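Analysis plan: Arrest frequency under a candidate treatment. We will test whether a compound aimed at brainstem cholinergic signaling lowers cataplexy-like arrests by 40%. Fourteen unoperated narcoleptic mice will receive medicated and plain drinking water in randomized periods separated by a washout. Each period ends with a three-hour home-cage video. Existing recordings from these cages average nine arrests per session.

We will take the existing rate as the control expectation. A near-zero expectation is appropriate when pontine cannulation is combined with infusion just before recording. These mice drink their treatment and undergo neither procedure, so no discount applies.

With control count m = 9 and rate ratio R = 0.6, the approximation n = 7.85 × [1/m + 1/(Rm)] / (ln R)² gives nine mice for 80% power at two-sided 5%. We will check by simulation that fourteen covers overdispersion, then fit a negative binomial model with treatment, period and mouse effects.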